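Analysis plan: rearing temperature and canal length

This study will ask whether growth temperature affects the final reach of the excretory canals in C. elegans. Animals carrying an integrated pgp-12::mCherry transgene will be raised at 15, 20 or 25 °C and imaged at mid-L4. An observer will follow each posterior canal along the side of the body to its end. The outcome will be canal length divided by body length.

The marker will be used as planned. Expression of existing pgp-12 reporters in other embryonic tissues becomes a problem when rescue or depletion from this promoter is taken to show which cell needs a gene. Such a claim calls for a driver verified while the gene acts. In this study, mCherry merely outlines a larval structure identified by its anatomy, and no site of gene action is inferred. We will therefore trace coded images, average the two posterior canals within each animal, and compare normalized lengths across the three temperatures.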